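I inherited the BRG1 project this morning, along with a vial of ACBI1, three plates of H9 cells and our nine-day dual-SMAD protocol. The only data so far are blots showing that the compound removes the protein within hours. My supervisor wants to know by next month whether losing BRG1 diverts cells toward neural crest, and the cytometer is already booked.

Those blots tempt me to dose at induction, but they only tell me how fast protein disappears. A few hours of remaining activity, or chromatin that changes slowly, could preserve normal fate and hand me a false negative. I need BRG1 gone before the medium changes.

I'll therefore add 0.5 µM ACBI1 or matched DMSO on day −1. My worry about disturbing pluripotency calls for a control, so I'll check OCT4 and NANOG alongside BRG1 on day 0. Then I'll induce and supply fresh compound daily.

Onset and duration need separate series. One gets its first dose on day 0, 1, 2 or 3 and stays treated. The other starts on day −1 and comes off on those days, with blots for recovery. The known timings rest on one line, so these series will show whether ours agrees.

On days 6 and 9, I'll count NGFR-positive, SOX2/PAX6 double-negative cells and measure PAX3 and MSX1 transcripts. Since ACBI1 also removes SMARCA2 and PBRM1, I'll confirm with SMARCA4 knockdown begun 72 hours before induction.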